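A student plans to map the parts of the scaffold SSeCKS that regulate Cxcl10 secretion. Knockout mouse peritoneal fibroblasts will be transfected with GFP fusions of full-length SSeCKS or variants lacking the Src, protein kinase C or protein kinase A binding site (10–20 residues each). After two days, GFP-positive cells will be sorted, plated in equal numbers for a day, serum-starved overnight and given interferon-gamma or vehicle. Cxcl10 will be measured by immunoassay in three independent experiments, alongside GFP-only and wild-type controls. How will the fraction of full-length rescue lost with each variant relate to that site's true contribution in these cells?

SSeCKS is a large, mostly disordered scaffold that binds its partners through short motifs, so deleting 10–20 residues should remove one docking site while largely sparing the others. Knockout cells contain no endogenous protein to mask the defect, and sorting, ideally within the same GFP intensity gate, prevents differences in transfection efficiency from diluting the rescue.

The fraction of rescue lost should therefore roughly track each site's contribution, taking GFP-only as zero rescue and full-length as complete. A dispensable site will lose little, a partial contributor an intermediate amount, and an essential site nearly all. The fractions need not sum to one, because the sites may act in the same pathway.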